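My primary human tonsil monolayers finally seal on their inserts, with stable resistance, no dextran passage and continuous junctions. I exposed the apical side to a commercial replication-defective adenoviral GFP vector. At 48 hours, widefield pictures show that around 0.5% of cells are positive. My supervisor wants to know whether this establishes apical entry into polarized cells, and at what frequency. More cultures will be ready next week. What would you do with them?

I would use them to establish the height of each positive relative to the junctions. Your quality checks show that a sealed sheet exists, but they say nothing about unpolarized cells lying on it. Those cells can offer receptors that the sheet hides below its junctions, and widefield pictures superimpose the two populations. Focusing on the uppermost cells would select the wrong one. Support for this artifact is limited to qualitative observations with a different virus, so test it directly.

Repeat the exposure, adding mock-treated inserts and an unpolarized culture to confirm vector activity and gauge susceptibility. At 12, 24 and 48 hours, collect apical rinses and fix inserts intact. Label nuclei, ZO-1 and E-cadherin, and use spacers so that nothing is flattened. At positions picked in advance, record confocal stacks from the membrane past the highest cell, no more than 1 µm per step.

Mark out the sheet before turning on GFP, using nearby cells as your height reference because membranes tilt. Then make the decisive call for each positive from both XZ and YZ sections. If its nucleus is among the others and it takes part in their ZO-1 belt, it is integrated. If the belt and monolayer run underneath it, it is overlying. Keep unclear cells and those beside gaps or edges in another column.

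Express integrated positives as a percentage of all integrated cells, with and without the unclear cases. Present the overlying tally and all-cell percentage beside it. About 100 integrated positives give ±20% relative counting precision, so expect to survey 20,000 cells or more. With none in N cells, the approximate 95% ceiling is 300/N percent.

Finally, epithelia can expel infected cells within a day or two without losing resistance. Positives that start inside the sheet and later turn up above it or in rinses suggest true entry. Positives that are on top from the outset, with similar numbers of overlying cells on mock inserts, favor the artifact.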